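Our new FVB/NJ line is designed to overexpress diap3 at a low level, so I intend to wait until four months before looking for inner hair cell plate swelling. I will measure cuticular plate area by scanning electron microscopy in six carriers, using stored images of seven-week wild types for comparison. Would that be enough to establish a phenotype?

A quick positive could credit diap3 with a change that noncarriers share. At four months, wild types in one FVB/NJ colony already have enlarged, knobbed plates, for reasons still unclear, and two-dimensional area does not distinguish these from transgenic swelling.

Prepare at least three cochleas from four-month noncarrier littermates alongside your carriers, imaging the same region at the same tilt. With genotypes concealed, tally plates and bundles separately. If many noncarrier plates meet your damage criterion, report a phenotype only when something besides enlargement, such as increased bundle fusion, supports it.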